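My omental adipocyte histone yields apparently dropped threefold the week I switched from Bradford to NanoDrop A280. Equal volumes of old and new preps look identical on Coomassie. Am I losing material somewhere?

Almost certainly not. Identical Coomassie bands from equal volumes mean your recovery is the same, and the drop comes from changing assays.

Histones have no tryptophan and few tyrosines, so they absorb weakly at 280 nm. A 1 mg/mL solution reads roughly 0.4, whereas the NanoDrop's default setting assumes it reads 1.0. That alone gives about a 2.5-fold underestimate. Bradford has its own bias with histones against a BSA standard, which could easily cover the rest.

I'd go back to Bradford for this series so that the numbers stay comparable. If you prefer the NanoDrop to save sample, measure three or four preps both ways and derive a conversion factor, blanking against the exact sample buffer. Treat it as approximate, because a little nucleic acid or lipid haze can inflate such a weak signal. When you need absolute amounts, use BCA with a purified histone standard, or run a dilution series of that standard on your Coomassie gel.

There's no need to change the extraction or repeat any preps. Do check anything you loaded or digested using the NanoDrop figures, though, as it got about three times as much protein as your earlier samples, which could saturate a total H3 blot.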